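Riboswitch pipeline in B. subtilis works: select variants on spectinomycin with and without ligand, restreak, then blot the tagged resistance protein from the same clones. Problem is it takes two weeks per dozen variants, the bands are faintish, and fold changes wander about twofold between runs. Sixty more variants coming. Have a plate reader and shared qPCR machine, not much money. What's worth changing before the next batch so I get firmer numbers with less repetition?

I'd keep the spectinomycin selection and replace the routine blots with a plate reader reporter. Faint bands make poor ratios, especially when the off state is near background, and that probably explains much of your twofold wander.

- Put the variants upstream of a reporter in single copy at amyE. I'd use luxABCDE if your reader does luminescence, since it is sensitive and needs no substrate. Otherwise, lacZ is cheap and sensitive, while GFP suits stronger expression.
- Keep the promoter and leader the same. If the switch controls translation, retain its ribosome binding site and first codons as a fusion, which is easier with lacZ or GFP.
- Assay three colonies per variant, with and without ligand, in defined medium without spectinomycin. Compare signal per OD at matched mid-log density.
- Include the parent switch, a constitutive control and a reporterless strain on every plate, and report on and off levels alongside fold change.

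Try it first on four to six variants you already know, on two separate days. Then clone the sixty in parallel, and expect about five plates per run.

If recloning is too much, measure growth of the existing clones across a spectinomycin dilution series, with and without ligand. That gives a cheap ranking, so you only convert the best dozen. I'd skip routine qPCR, which can miss translational control.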